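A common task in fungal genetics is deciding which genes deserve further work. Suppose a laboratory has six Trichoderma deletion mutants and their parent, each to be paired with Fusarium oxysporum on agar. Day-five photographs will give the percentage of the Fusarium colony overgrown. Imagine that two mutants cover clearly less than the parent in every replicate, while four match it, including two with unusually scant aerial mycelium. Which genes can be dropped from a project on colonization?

A hasty shortlist would drop all four matching mutants and could discard a gene that matters. Photographs show the extent of overgrowth, but they measure neither its thickness nor growth entering the Fusarium colony along the agar. A parent with thicker aerial growth can colonize more heavily than a mutant that appears to cover the same area. This mismatch is known from limited evidence in a T. guizhouense overexpression strain, so for these deletions it is a possibility to test.

The two mutants with clearly lower coverage stay on the list, because a replicated coverage difference is enough to establish a difference in overgrowth. The other four need a second measurement, beginning with the two sparse ones.

1. Prepare three or four dual cultures of each mutant and the parent, with spares.
2. Five days after adding Trichoderma, photograph the plates, measure coverage by image analysis and record sporulation.
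3. Harvest each Fusarium colony whole, with the overlying Trichoderma, and extract its DNA. This destroys the culture.
4. Run a validated absolute qPCR with Trichoderma-specific primers, against standards of known copy number. The target must be present in the parent and every mutant.
5. Calculate copies per colony as copies per reaction × dilution factor × total extract volume / template volume, and compare each mutant with the parent.

Copies are not the same as living hyphae, because spores and dead cells also contain DNA. If the strain with more copies is also sporulating, repeat with an earlier harvest before attributing the gap to hyphae. Vertical sections of differently labelled fluorescent strains at days 3 and 5 can show qualitatively where the growth lies.

Keep any gene whose mutant differs reproducibly in either measure, and report both. Set a gene aside, for this host and time point, only when its mutant closely matches the parent in both coverage and copies.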